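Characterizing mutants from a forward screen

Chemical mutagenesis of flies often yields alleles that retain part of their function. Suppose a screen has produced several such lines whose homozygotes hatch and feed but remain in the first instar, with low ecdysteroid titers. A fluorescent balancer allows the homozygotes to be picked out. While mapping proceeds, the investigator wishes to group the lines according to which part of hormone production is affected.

Feeding pathway intermediates can classify these mutants, provided that rescue is measured by how far development proceeds. Like RNAi, a weak allele leaves a working pathway whose output can rise with substrate. Cholesterol or 7-dehydrocholesterol may thus bring most larvae to a small second instar (L2) even when many enzymes are deficient. Treating that molt as a bypass shifts the diagnosis falsely toward sterol supply.

First, divide mutants and controls among vehicle, cholesterol, 7-dehydrocholesterol, ecdysone and 20-hydroxyecdysone diets, with 5β-ketodiol and 5β-ketotriol where available. Include an npc1a knockdown as the standard for a supply defect, beginning with 40 µg cholesterol per ml of food.

Second, rear the animals at 25°C and record size and the percentage in each instar on day 5. Follow the cholesterol cultures to their final stage.

Third, and most importantly, scale each precursor's L3 fraction to that obtained with hormone:

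Relative rescue = (precursor − vehicle)/(ecdysone − vehicle).

Full rescue gives about one. Poor ecdysone rescue must be resolved before interpretation, and replicate variation must guide comparisons because no threshold is established.

Fourth, examine the series in pathway order. Lines that develop normally on cholesterol are candidates for defective uptake or trafficking. An abrupt change from poor to full rescue locates the last limiting conversion, although earlier ones may also be affected. Progressively better rescue suggests a general reduction, as when a shared transcriptional regulator is impaired. Without late intermediates, full rescue by hormone alone leaves both a late block and a general reduction possible.

Finally, quantify nvd, spok, sro, phm, dib and sad transcripts in isolated ring glands, since gland size confounds whole-animal measurements. Elevated npc1a expression or a higher titer after cholesterol feeding does not prove a transport defect. These profiles derive from only a few knockdowns, and compounds differ in dose, uptake and stability, so a gradient remains a hypothesis until expression data support it.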